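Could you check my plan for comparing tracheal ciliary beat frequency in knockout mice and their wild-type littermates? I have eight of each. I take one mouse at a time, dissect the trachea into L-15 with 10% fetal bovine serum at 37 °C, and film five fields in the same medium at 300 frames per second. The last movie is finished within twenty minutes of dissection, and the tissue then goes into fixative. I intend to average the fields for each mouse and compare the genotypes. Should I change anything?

Your plan is sound, and you can keep your medium.

The bath becomes a concern when trachea sits in plain saline or is held for hours. Without glucose, beating slows over a long session. With glucose, or in serum-supplemented L-15, it speeds up, so early and late readings cannot be compared directly. Such work needs untreated tissue from the same animal at every time point.

Your recordings all end within twenty minutes, in warm complete medium. Drift that takes hours to develop has no time to matter, and both genotypes are filmed equally fresh. You need neither a special holding solution nor a time-course pilot.

Go ahead as follows.

1. Alternate the genotypes through the day, and code the samples so that whoever chooses the fields is blind.
2. Keep the stage at 37 °C, because frequency depends on temperature.
3. Average the five fields to obtain one value per mouse.
4. Compare the two groups of eight, and report the difference with its confidence interval.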